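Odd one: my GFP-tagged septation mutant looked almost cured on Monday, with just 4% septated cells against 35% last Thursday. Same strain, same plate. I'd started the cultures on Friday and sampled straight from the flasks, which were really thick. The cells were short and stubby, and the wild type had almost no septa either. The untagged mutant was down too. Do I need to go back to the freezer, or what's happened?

You almost certainly don't need the freezer. Your cultures reached stationary phase over the weekend, and starved cells become short and stop dividing. The wild type and untagged mutant dropping too points to that, rather than a suppressor or the tag.

1. Start fresh precultures from the plate, using Thursday's medium and temperature.
2. Dilute them so they stay below an OD600 of 0.5 overnight. Wild type doubles in roughly three to four hours at 25°C, and setting up three dilutions saves guessing.
3. Count at least 200 cells per strain with Calcofluor at OD600 0.2 to 0.5. Expect about 10 to 15% septated in wild type and around 35% in the mutant.

Thaw a fresh stock only if the mutant stays low while the wild type recovers.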